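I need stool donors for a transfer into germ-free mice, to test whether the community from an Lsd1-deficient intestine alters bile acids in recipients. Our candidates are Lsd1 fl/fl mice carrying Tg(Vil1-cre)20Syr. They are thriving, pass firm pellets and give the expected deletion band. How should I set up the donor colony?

Firm pellets in a thriving 20Syr knockout suggest incomplete deletion. That driver can spare a tenth to two-fifths of the epithelium, whose secretions probably help keep the microbiota normal. Full Lsd1 loss usually brings diarrhea and slow growth, and your band cannot distinguish the two.

Rebuild the donors with JAX 021504, crossing to fl/fl for two generations and keeping Cre-negative fl/fl littermates as control donors. Before expanding, stain duodenal, jejunal, ileal and colonic Swiss rolls from several knockouts for LSD1, with stroma as the positive control. Calculate positive crypts over total crypts scored, by segment and animal. Commit germ-free recipients only when that fraction is close to zero, and switch drivers if patches keep appearing. Weigh donors from two weeks, and recount at sacrifice, when lysozyme-positive crypts would also point to escape.

Masking is an inference, and laboratories do not all agree. Staining your present mice alongside the new ones will show whether the lines differ in your hands.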